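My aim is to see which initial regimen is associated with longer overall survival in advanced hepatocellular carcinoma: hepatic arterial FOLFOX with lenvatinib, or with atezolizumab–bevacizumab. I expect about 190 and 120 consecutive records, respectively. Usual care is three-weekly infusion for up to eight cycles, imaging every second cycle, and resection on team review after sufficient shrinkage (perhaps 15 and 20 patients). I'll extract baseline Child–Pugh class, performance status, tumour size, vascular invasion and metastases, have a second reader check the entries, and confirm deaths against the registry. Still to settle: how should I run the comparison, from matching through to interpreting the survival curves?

Compare patients by initial regimen using propensity-score matching, and keep everyone in that group, whether or not they later have surgery. Build the score from the five baseline factors, plus age and treatment year. Match 1:1 with a caliper of 0.2 standard deviations of the logit, aiming for standardised differences below 0.1. Count survival from first treatment, and report Kaplan–Meier curves, medians and a Cox hazard ratio with a 95% interval allowing for pairing. Check proportional hazards. A clearly higher curve means that starting that regimen is associated with longer survival among comparable patients.

Could unequal resection, about 8% versus 17%, give one regimen undeserved credit? It could if surgery were offered on different terms, but here both groups reach it through shrinkage and team review. Making a tumour operable is one way an initial regimen prolongs life, so that benefit belongs in the comparison. Excluding, censoring or matching on resection would remove responders selectively or obscure that benefit. Report resection as a secondary outcome.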